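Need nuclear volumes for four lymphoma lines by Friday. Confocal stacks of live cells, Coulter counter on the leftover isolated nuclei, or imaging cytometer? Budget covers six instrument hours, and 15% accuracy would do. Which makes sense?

I'd use confocal stacks of live cells. They measure nuclei in their native state, cope with the irregular shapes common in lymphoma, and can reach 15% with care.

1. Stain with Hoechst 33342 at about 1 µg/mL for 20 to 30 minutes, then settle the cells in poly-L-lysine coated glass chambers before your booking starts.
2. Use a water or silicone immersion objective, a pinhole of 1 Airy unit and roughly 0.3 µm steps. Oil immersion into medium stretches the z axis enough to use up your error allowance unless corrected.
3. Collect 50 to 100 complete nuclei per line, excluding mitotic and dying cells. Allow an hour for setup, an hour per line and an hour spare.
4. Segment in 3D with one thresholding method, and report medians and spread. Test this on your first stack before collecting the rest.

Harvest all four lines in log phase, since volume changes through the cell cycle.

The imaging cytometer is the fallback if the confocal is booked and the nuclei are nearly round, because it gives thousands of cells but infers volume from area. The Coulter counter makes sense only if you want the volume of isolated nuclei, as isolation and buffer can shift that by well over 15%. If your leftovers were frozen in 70% glycerol, they may stay much smaller even back in their original buffer, so check them against a fresh prep before relying on them.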